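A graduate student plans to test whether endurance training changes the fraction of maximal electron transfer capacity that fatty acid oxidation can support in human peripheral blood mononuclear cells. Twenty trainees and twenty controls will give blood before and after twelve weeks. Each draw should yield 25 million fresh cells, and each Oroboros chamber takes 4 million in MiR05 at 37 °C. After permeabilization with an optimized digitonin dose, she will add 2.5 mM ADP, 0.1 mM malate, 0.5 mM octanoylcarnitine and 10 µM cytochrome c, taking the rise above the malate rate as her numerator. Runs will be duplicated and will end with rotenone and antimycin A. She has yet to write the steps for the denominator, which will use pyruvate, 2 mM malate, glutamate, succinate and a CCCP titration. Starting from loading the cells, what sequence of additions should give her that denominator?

A fraction of maximal capacity is meaningful only if the denominator really is maximal. The tempting approach is to keep adding substrates to the chamber that supplied the numerator, since both rates then come from the same cells. This assumes that nothing added earlier depresses the later rate.

Consider what would be carried forward. Digitonin can damage mitochondria, but its dose has been optimized, and added cytochrome c replaces any lost through the outer membrane. ADP should not hinder uncoupled respiration, and the low malate is simply topped up. Rotenone and antimycin A arrive after the measurement.

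Octanoylcarnitine is harder to dismiss. It is a fuel, but it is also an amphiphile, and 0.5 mM is a generous dose for cells with few mitochondria. Its metabolism can tie up free coenzyme A, which pyruvate and oxoglutarate oxidation both need. It could therefore raise respiration above the malate rate while lowering the maximum reached later. The trace would look normal, yet the fraction would be inflated. If training altered that sensitivity, the bias could even resemble a training effect.

We cannot be sure this inhibition occurs in her cells, but a single sequential run would not reveal it. Separate chambers avoid the risk at the cost of some loading variation, and she can afford them. Two numerator runs and two denominator runs use 16 million of her 25 million cells.

She should therefore measure the denominator in its own duplicate chambers, without octanoylcarnitine, alongside the numerator runs. She loads 4 million cells from the same well mixed suspension into MiR05 at 37 °C and lets routine respiration settle. She adds the optimized digitonin, 2.5 mM ADP, 0.1 mM malate, vehicle in place of octanoylcarnitine, and 10 µM cytochrome c. Next come 5 mM pyruvate, malate to 2 mM, 10 mM glutamate and 10 mM succinate, with a steady rate reached after each. She then titrates CCCP in steps of about 0.5 µM until respiration stops rising, and finishes with rotenone followed by antimycin A. The highest stable CCCP rate, minus the residual rate after antimycin A and expressed per cell, is her denominator.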